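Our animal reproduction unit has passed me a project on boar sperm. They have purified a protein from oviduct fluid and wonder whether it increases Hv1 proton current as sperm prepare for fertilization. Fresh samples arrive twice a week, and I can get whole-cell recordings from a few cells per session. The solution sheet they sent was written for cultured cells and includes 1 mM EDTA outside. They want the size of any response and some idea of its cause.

I should screen without external chelator and treat EDTA as a separate experimental condition. In HEK293T cells, chelator by itself pulls Hv1 activation some 40 mV negative and can conceal an activator completely. In human sperm its effect is nearer 10 mV, and albumin still works on top of it. Neither tells me what boar sperm will do, so a negative result using the supplied sheet would be uninterpretable.

My starting bath will contain 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, without added divalent ions. The pipette solution replaces HEPES with 100 mM Bis-Tris and is set to pH 6.5.

The first good cells go to the most important comparison: bath alone, oviduct protein alone, 1 mM EDTA alone and the two together, with pH held equal. The protein's shift without EDTA, compared with its additional shift in EDTA, tells me how much is masked. I will also try albumin as a likely positive control.

For each condition I will hold at −60 mV and deliver a 1.5 s pulse every 10 s, rising to +60 mV. Using the measured reversal potential, I will calculate G = I/(V − Vrev), then obtain the midpoint V½ from G = Gmax/[1 + exp(−zF(V − V½)/RT)]. Here z is effective charge, F is Faraday's constant, R is the gas constant and T is absolute temperature.

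Finding the cause requires the pig channel in transfected cells, where I must repeat all four conditions. If the counterpart of the zinc-binding mutant H140A responds normally, metal removal becomes less likely. I will then see whether sensitivity follows the S3–S4 loop in swaps with an unresponsive homolog and changes with loop mutations, treating the zinc ligand corresponding to H193 cautiously. Finally, I will check association by single-molecule colocalization against an unrelated, mass-matched protein. Chelator action itself is not fully understood, so the sperm recordings alone cannot settle the mechanism.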